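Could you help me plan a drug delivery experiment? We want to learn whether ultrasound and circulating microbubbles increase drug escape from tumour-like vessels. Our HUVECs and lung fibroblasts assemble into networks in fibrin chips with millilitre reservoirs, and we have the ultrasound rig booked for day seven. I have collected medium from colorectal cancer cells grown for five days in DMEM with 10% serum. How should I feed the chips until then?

The customary choice is a 1:1 mix with endothelial medium, but that drives so much sprouting and dilation that your bubbles may never get through. Stronger mixtures raise tumour-associated markers further at the expense of flow. Use about one-third, and judge it by perfusion.

1. Give complete endothelial medium for 24 hours, then leave out added VEGF and FGF in all groups. This is the schedule on which one-third succeeded.
2. At 48 hours, begin feeding one part cleared tumour medium to two parts fresh, with other supplements at their normal final concentrations.
3. Restore a 10 mm height difference and reverse flow daily. Change medium every two days.
4. On day seven, verify that 70 kDa dextran crosses before adding bubbles. Expect tortuous vessels about half again as wide as controls.

Rehearse this before your booking, because the limit is qualitative and comes from a single line. Include cell-free DMEM with serum at the same fraction. Also try retaining VEGF and FGF, with and without tumour medium, as some labs' unconditioned networks perfuse well that way. Lower the dose if gel detaches or dextran stalls, but tolerate some fragmentation around day five.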